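A microbiologist would assume that a dye for dead cells gets into dead cells. Yet in Halobacterium, propidium monoazide leaves some dead-cell DNA amplifiable, inflating survival estimates. Salt is partly responsible, and the protein surface layer probably restricts entry too.

My transporter reading is similar. A supposedly permeant chemical aimed at an inward-facing cysteine blocks binding incompletely until enough detergent lets it through the membrane. Its effect is otherwise underestimated. Both assays can confuse poor entry with biology.

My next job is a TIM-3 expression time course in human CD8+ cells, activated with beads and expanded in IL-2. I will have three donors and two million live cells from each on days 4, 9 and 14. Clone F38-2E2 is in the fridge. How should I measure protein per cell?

I too am adding a reagent to sealed objects, and will undercount whatever they enclose. For dye or chemical, read antibody, and for the hidden cysteine, read internal TIM-3. I could mistake a change of address for downregulation.

Late effectors are known to retain much of their TIM-3, so the surface signal can sink while the total grows. I therefore need paired tubes at every harvest. Both get surface stain, 15 minutes in 2% paraformaldehyde, a trial five minutes in 0.1% Triton, and serum block. Only one gets antibody again, titrated against unstimulated Jurkat cells. I'll plot the two background-subtracted signals separately and save lysates to validate the total by blot.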